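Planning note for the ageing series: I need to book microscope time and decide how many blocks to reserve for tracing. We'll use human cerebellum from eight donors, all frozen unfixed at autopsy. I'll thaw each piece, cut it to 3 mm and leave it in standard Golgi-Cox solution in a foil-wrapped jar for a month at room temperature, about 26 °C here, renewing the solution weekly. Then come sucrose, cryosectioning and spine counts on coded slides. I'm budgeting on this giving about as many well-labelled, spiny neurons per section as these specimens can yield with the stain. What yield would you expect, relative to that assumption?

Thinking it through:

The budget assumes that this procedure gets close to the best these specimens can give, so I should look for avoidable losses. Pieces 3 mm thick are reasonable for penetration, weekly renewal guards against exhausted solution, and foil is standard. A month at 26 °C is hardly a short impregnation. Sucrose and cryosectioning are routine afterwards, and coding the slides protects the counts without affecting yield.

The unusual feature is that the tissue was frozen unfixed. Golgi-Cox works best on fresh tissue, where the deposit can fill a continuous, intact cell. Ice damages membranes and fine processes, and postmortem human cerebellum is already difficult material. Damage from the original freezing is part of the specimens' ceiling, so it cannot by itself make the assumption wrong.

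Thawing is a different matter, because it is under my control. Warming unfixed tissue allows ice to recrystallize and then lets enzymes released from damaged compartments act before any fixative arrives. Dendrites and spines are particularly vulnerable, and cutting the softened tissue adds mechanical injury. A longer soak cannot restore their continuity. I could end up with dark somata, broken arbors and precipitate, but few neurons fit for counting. Would dropping the pieces in still frozen be enough? Probably not, because heat enters a 3 mm piece far faster than the salts do. The centre would reach 26 °C within minutes and go on digesting itself until the reagents arrived. The vulnerable period therefore extends into the impregnation, and the way to slow enzymes throughout it is to keep the jar cold. My room-temperature month risks losing neurons that these specimens could have shown.

Cold also slows filling, so for the size of the gain and the timing I am relying on limited experimental evidence. Unfixed, frozen human cerebellum stained near 0 °C gives severalfold more neurons and better spine labelling, with somewhat shorter visible dendrites. It needs the full month, since two weeks gives similar cell counts but fewer spines and branches. Autolysis is the likely explanation, though it is not proven.

I expect the plan as written to yield only a fraction of what I budgeted. I will thaw just enough to trim, immerse at once in chilled Golgi-Cox solution, and hold the foil-wrapped jar in replenished ice water for 30 days, renewing with chilled solution on day 1 and then weekly. I will count spiny neurons in a spare piece stained that way before fixing block numbers and microscope hours.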